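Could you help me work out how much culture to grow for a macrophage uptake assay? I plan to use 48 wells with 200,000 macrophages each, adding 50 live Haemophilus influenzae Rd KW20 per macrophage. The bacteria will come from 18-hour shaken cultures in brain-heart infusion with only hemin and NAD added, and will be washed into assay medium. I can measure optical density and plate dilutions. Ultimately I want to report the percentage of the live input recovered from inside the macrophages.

The live count of an 18-hour Rd KW20 culture depends strongly on the pH at which it began. In your broth, pH 9.0 gives about four times as many viable cells as pH 7.5, so settle that before calculating volumes. The strain acidifies its medium overnight, and I strongly suspect the added base keeps cells alive by taking the edge off that acid.

1. Prepare the broth at pH 9.0. You can titrate it with 1 M NaOH once it has been autoclaved and cooled, then sterile-filter it.
2. Immediately before use, add hemin to 10 µg/ml and NAD to 2 µg/ml, since NAD decays at high pH. Continue to leave out ornithine, which at 50 mM takes the wild type below detection overnight.
3. Inoculate 5 ml at 1:25 from a log-phase stock, and shake for 18 hours at 37 °C and 250 rpm.
4. On a practice day, wash the cells as you will for the assay, resuspend in the original volume, and plate dilutions. Colony-forming units (CFU) per ml equal colonies times the dilution factor, divided by ml plated. Dosing by optical density alone would treat dead bacteria as part of your live input.
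5. You need 48 × 200,000 × 50, or 480 million CFU. Divide this by the washed CFU/ml to get the culture volume, and allow some extra for pipetting.
6. On assay day, plate the actual inoculum. Your percentage is 100 times the intracellular CFU per well, divided by the CFU added to that well.

Use a few wells on the practice day to compare bacteria from pH 7.5 and 9.0, correcting for their live inputs. Should the alkaline start disturb uptake, return to neutral broth, harvesting earlier if counts decline overnight. Otherwise, grow the bacteria for all 48 wells from pH 9.0.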